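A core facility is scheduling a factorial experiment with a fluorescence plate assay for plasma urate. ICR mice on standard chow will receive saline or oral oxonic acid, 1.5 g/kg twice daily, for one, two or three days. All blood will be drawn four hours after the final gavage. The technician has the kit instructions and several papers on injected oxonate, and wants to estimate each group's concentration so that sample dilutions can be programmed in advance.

Pilot the actual gavage regimen against saline before fixing any dilutions, taking samples roughly one, two, four and eight hours after dosing.

Question 1. Why not estimate the concentrations from the papers?

A larger dose by mouth need not reproduce an injection's effect. For all three durations, four-hour urate may sit near the saline value, whichever instrument reads it. Extra dilution could then push treated samples below the quantification limit, so provisionally dilute them like controls.

Question 2. What changes if the project needs a clear increase?

Supplement each dose with 1.5 g/kg inosine, and add combination and inosine-only groups to the pilot. Anticipate only about 120 µM with the combination. Initially cover plasma-equivalent concentrations from below baseline to about 300 µM, then adjust.

Question 3. Should the facility assume that oral inhibitor alone always fails?

No. Kunming mice can develop higher urate, together with kidney injury, after a week of 250 mg/kg daily. Strain, dose, duration and assay all differ, so no single factor can be blamed. These expectations have narrow support and outcomes elsewhere are mixed, so the facility should check each regimen it adopts.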